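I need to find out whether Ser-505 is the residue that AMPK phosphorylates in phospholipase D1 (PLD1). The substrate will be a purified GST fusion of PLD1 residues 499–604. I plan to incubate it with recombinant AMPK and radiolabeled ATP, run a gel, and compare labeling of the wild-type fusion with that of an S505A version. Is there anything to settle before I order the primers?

The choice of residue would matter if I were measuring activation of full-length PLD1. There, on thin evidence, S505A abolishes basal lipase activity, so a missing response would mean nothing. I would use S505Q, which blocks phosphorylation and keeps that activity.

My substrate, though, is a fragment of about a hundred residues with no lipase activity to lose. I am only measuring whether it accepts phosphate, and alanine removes the acceptor hydroxyl. I'll make S505A as planned, sequence it, and compare labeling at equal protein loading.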